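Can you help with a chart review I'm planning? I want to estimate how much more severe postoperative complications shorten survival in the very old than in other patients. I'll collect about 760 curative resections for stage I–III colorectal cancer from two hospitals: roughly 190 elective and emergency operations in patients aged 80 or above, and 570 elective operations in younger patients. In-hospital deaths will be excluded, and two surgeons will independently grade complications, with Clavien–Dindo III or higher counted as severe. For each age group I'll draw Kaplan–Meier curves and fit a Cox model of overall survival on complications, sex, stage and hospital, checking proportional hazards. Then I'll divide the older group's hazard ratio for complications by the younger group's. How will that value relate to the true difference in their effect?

Dividing the hazard ratios cancels only biases that act equally in both groups. Here the older group includes emergency operations and the younger group has none. Obstruction or perforation raises the risk of severe complications and independently worsens later survival, even at the same stage. With urgency missing from the model, complications take the blame for this in the older group alone. As a rough illustration, if emergencies make up 40% of older patients with complications and 15% of those without, and double mortality, the ratio is inflated by 1.40/1.15, or about 1.2. That could be much of a modest age effect.

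Excluding in-hospital deaths is also unequal. The very old are considerably more likely to die of a severe complication, so more of their harm disappears from the data. With perhaps a fifth dying in hospital, against roughly one in twenty younger patients, the loss is substantial. This is acceptable for a question about survival after discharge, but it understates the difference in total harm and cannot be relied on to offset the emergency bias.

Differences in fitness, tumour features, surgical approach and chemotherapy are less troubling. Each hazard ratio compares patients within an age group, so differences between groups do not themselves create bias. Chemotherapy missed because of a complication is part of the real effect. Frailty could leave some confounding, but it operates in both groups and should partly cancel.

The value will most likely overstate the true ratio for patients who survive to discharge, because emergency surgery inflates only the numerator. The main comparison should use elective operations in both groups, with follow-up from discharge, an age-by-complication interaction and adjustment for ASA grade or comorbidity. If the aim is total survival lost, in-hospital deaths must also be restored, with follow-up from surgery and complications treated as time-varying.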